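Dear student,

How can a record pass inspection and still be false? Viral RNA from a mosquito's artificial bloodmeal can acquire base changes, probably through oxidation. The sequencer reads them faithfully, the filters approve, and they enter the results as diversity that the virus never had.

Or think of a surveyor listening for pikas. The call is clear and the species is right, but the animal sits outside the plot. Over many visits, vacant plots acquire residents. Both observers have checked a signal's quality without establishing its source, which brings me to your plan.

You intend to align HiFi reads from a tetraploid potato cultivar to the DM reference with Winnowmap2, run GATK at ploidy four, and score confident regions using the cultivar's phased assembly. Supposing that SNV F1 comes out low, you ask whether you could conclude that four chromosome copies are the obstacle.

Your pipeline also accepts clean discrepancies without asking their origin, so impostors can pile up among the real ones. Reads from sequence missing in DM are your animals beyond the boundary. They align to related repeats within confident regions and, like the altered RNA, satisfy the filters. You could blame ploidy for surplus calls made by mismapping, which can be the costlier problem.

Score detection apart from dosage. Good detection with poor genotypes implicates dosage, while clustered false SNVs suggest misplacement. Add minimap2, which ties with Winnowmap2 in humans but, on modest evidence, should give higher F1 here. Finally, simulate 10-fold and 30-fold reads from the assembly, and see whether precision recovers when you retain only those originating mostly in regions that align one-to-one in all four haplotypes.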